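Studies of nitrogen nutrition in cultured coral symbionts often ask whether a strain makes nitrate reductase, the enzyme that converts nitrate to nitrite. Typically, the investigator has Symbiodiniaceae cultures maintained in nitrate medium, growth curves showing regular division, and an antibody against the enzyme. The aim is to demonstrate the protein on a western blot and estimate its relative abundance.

Routine cultures are poor material for this purpose. During steady growth on abundant nitrate, the band is often faint or missing. A small enzyme pool may meet the cells' needs, although that explanation is untested. An empty lane therefore establishes neither a faulty assay nor an inability to use nitrate.

Strong accumulation follows the return of nitrate to starved cells. Reserve a replete sample, and deprive at least three exponential cultures of nitrogen for four days. Sample again, then divide each among 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. Illuminate at roughly 150 μmol photons per square metre per second, and process cells promptly at three and six hours. The nitrate treatment must be free of ammonium, since an equal mixture can nearly abolish induction. These conditions rest on few strains, so try several depletion and harvest times with a new one.

Express abundance as the background-corrected signal near 110 kDa divided by that of cytochrome f near 32 kDa. When purified plant enzyme, induced extract and the loading control all appear, a blank replete lane probably reflects low abundance.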